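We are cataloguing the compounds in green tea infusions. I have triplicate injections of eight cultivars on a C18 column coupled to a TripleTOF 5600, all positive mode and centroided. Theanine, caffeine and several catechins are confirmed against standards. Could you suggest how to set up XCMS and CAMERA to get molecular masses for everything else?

Use your confirmed compounds as a yardstick. Find their co-eluting adducts and fragments in the raw scans, especially for early-eluting theanine. Then run centWave with `prefilter = c(0, 0)`.

On data like yours, the default `c(3, 100)` can keep protonated ions yet erase most of their weaker partners, and CAMERA cannot calculate a mass from one ion. Finding caffeine's main peak therefore proves little.

Apply `groupFWHM`, and keep any `groupCorr` cutoff lenient, since real adducts can differ in shape. Intensity scales vary, so also try stricter prefilters, accepting one only if your listed partners remain.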